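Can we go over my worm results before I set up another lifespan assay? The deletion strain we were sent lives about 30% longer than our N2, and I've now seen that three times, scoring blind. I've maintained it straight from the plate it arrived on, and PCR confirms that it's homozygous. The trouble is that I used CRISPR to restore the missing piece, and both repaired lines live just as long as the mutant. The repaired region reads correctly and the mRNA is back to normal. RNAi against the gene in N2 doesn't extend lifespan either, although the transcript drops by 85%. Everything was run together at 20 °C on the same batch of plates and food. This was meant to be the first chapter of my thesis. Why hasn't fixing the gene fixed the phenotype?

Most likely the deletion isn't what makes these worms long-lived. Repair and RNAi both point to something else in the strain's background, which your repaired lines inherited because it wasn't outcrossed to your N2. The other possibility is that your N2 has become short-lived, since lab stocks do diverge.

Before the next assay, I would do the following:

- Thaw an early N2 stock or order one from the CGC, and ask the senders for their parental strain and outcrossing history. If these wild types match the mutant, the difference lies between reference stocks.
- Outcross to fresh N2 four to six times, following the deletion by PCR. Keep several homozygous mutant and wild-type sibling lines, remembering that closely linked variants can persist.
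- Make the same deletion in fresh N2 by CRISPR. This is the cleanest test, and may be quicker than outcrossing.

Compare these with the original and repaired strains, using about 100 worms each. Freeze the original now, and check for slow pumping or dauer formation at 25 to 27 °C, which would hint at dietary restriction or reduced insulin signalling.

If longevity is independent of the deletion and holds against fresh N2, sequence the strain and map the variant. A reproducible 30% extension could still make a good first chapter.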